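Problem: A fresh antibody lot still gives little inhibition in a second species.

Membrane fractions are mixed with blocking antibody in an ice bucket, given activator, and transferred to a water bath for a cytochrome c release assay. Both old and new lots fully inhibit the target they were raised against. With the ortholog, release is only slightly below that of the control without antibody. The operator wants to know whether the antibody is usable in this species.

The ortholog never spends time warm with the antibody before the activator arrives. If it binds slowly, most of it is still free when irreversible release starts. Changing lots does not alter that order of events, and success with the original target does not validate it for another species.

Remedy: Move the warming ahead of activation. Start with 5 µg antibody per 50 µL of membranes for 30 minutes at 30 °C, alongside an iced set, for both species. Remove aliquots for native gel shift, then activate. A stronger shift accompanied by less release indicates that cold binding was limiting.

Controls: Warm additional samples equally without activator, both with and without antibody, because heat alone can activate the target.

If inhibition stays partial: Prolong the pre-incubation until the shift stops increasing, then raise the dose. Time cannot compensate for low equilibrium occupancy.

Limits: How often this helps is unknown, so rely on the paired comparison and report its conditions. Warming cannot supply a missing epitope and is unsuitable for fractions that deteriorate when warm.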